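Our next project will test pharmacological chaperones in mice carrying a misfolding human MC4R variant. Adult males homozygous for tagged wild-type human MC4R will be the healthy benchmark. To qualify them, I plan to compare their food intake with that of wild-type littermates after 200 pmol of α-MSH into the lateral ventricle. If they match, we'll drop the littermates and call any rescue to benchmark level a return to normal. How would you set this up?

Add a 40 pmol group before you drop any littermates. Your benchmark males eat less after about 200 pmol just as wild-type mice do, but they fail to respond to a fifth of that, which remains effective in littermates. A chaperone could bring the mutants up to your benchmark and still leave them short of normal mouse sensitivity.

Prepare α-MSH at 20 and 100 pmol/µL in artificial cerebrospinal fluid. Give both genotypes 2 µL of vehicle or either solution, two hours before dark. Record five-hour intake relative to each animal's intake in that window on the preceding day, and test the genotype-by-dose interaction. The low dose must work in your littermates, so increase it if it doesn't, keeping the fivefold spacing.

A weaker response at the low dose alone identifies reduced sensitivity. You can then still use the human wild-type line to ask how closely the treated variant approaches the intact human receptor. For any claim of a return to normal, run wild-type littermates alongside it.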